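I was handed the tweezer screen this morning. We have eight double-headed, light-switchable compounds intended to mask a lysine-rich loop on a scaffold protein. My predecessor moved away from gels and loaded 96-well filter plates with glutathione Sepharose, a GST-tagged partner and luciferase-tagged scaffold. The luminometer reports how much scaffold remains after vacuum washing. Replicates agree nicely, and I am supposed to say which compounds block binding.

These tweezers can adsorb to glutathione Sepharose, so even precise luminescence readings may favour whichever stays off it. I'll look for yellowing or retained scaffold in bait-free wells, then compare all eight by anisotropy in solution. I'll preincubate 50 nM fluorescent loop peptide with 20 µM compound before titrating the partner, since displacing a tight complex may fail. Then I'll fit the curves and divide apparent KD by the solvent-only KD. Reproducible increases will identify blockers. The precedent is slim, so I'll check intensity and aggregation and leave close results tied.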